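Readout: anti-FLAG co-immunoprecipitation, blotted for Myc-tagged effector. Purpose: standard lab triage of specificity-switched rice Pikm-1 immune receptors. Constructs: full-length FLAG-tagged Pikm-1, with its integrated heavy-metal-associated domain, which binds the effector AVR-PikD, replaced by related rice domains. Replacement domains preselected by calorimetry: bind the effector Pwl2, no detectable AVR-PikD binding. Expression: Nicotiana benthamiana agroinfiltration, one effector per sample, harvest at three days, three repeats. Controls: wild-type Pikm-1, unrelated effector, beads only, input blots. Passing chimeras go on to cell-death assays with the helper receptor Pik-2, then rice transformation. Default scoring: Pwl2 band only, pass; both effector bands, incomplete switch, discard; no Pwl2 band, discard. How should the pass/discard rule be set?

Let's see what each band can tell us. A missing Pwl2 band could mean poor expression, but the inputs show that. Sticky beads or tags would show up with beads only or the unrelated effector. The effectors can't compete, since they're in separate samples, and without Pik-2 we wouldn't expect receptor-triggered death to spoil the harvest.

Now, what about the rest of Pikm-1? We're treating it as a neutral holder for the new domain, but it also puts coiled-coil, nucleotide-binding and leucine-rich repeat surfaces on the beads. Calling an AVR-PikD band an incomplete switch assumes that none of those can retain that effector, directly or through a plant protein. Does anything here exclude that? Calorimetry tested only the isolated domains. Wild-type Pikm-1 binds through its own domain, masking any second contact, and the unrelated effector says nothing about associations peculiar to AVR-PikD.

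So that possibility survives, and it matters. The original binding domain is gone and its replacements showed no detectable AVR-PikD binding, so a band could well come from the shared scaffold. In that case we might discard every good chimera for the same irrelevant reason. Weak binding to the new domain in the plant is possible too, but even that needn't activate the receptor. The cell-death assay you've already planned tests activation, and carrying an extra candidate that far costs only some infiltrations.

The scaffold could retain Pwl2 as well, but wild-type Pikm-1 gives you that baseline, and calorimetry independently supports the interaction.

I'd therefore pass every chimera with reproducible Pwl2 signal above the controls, whether or not AVR-PikD also comes down, and discard those lacking it despite good inputs. Record the AVR-PikD band, but judge the switch in the Pik-2 assay, sending to rice only the chimeras that cause cell death with Pwl2 and stay quiet both with AVR-PikD and without effector.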